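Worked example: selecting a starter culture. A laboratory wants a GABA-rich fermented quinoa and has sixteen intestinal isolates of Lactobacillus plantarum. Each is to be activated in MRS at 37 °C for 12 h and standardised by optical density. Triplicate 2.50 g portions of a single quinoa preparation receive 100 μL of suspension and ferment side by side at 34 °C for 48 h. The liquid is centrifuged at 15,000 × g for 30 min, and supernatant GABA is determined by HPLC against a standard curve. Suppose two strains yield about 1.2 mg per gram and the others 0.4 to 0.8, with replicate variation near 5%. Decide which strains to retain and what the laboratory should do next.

Retain the two strains yielding about 1.2 mg per gram. They exceed the next best by 50%, far beyond the 5% replicate variation.

Quinoa contributes some GABA and may retain its own glutamate decarboxylase activity, but every portion comes from one preparation and ferments under the same conditions, so that shared background cannot plausibly explain a lead of 0.4 mg per gram. If a strain wins partly by making better use of the quinoa, that serves the goal of a GABA-rich food.

Next, the laboratory should confirm both strains in an independent fermentation, try them singly and together, and optimise inoculum size, temperature and time.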